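Dear student,

An injection of LIF, the signal for embryo implantation, normally belongs on day 4 of mouse pregnancy. In certain mutants with deficient uterine glands and a weak progesterone response, it fails then but works on day 5. The uterus is simply late in becoming ready.

Cancer pharmacologists meet something similar. Some cell lines seem untouched by an inhibitor of the enzyme MTAP when a sensitive reference line has already responded, yet succumb given twice as long. They may temporarily compensate by making more enzyme. In both cases, a timetable taken from quicker subjects hides a real ability to respond.

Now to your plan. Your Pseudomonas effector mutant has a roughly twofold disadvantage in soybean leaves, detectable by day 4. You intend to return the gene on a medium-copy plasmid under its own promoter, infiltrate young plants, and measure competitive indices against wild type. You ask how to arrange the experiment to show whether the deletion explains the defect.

The only date you have describes the defect, and recovery need not keep to it. Your complemented strain could resemble the tardy uterus or the slow cell line, in which case an early harvest would send you hunting for a second mutation that isn't there. Unlike the mouse workers, you have no injection to postpone. The gene is present throughout, so it is the observation that must move.

In bean, plasmid rescue can be undetectable at day 4, partial at best at day 7, and apparently complete at day 14. Few genes have been examined and the cause is untested, so check soybean for yourself. Plot wild-type growth, then inoculate enough plants to sample the rise, the early plateau and the late, symptomatic plateau. Commit to the last as your main comparison. There, ask whether the complemented index exceeds that of a still-attenuated mutant, and whether it approaches 1.

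With best wishes,
Your mentor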